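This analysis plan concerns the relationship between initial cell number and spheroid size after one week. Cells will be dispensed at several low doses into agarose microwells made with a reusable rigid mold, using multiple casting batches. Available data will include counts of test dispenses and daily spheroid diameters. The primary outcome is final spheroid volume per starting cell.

Dividing by cells seeded could understate volume per starting cell as much as twofold. Mold removal, regardless of polishing or coating, can roughen non-adhesive agarose and leave roughly 10–50% of cells caught on the walls, most for days. Seeding will therefore count as an upper bound.

At time zero, we will image several wells per dose and batch from top to bottom. Our denominator will be cells delivered minus cells outside the aggregate. Because the quoted range is uncertain, only our own measurements will determine deductions. Both counts will be reported.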